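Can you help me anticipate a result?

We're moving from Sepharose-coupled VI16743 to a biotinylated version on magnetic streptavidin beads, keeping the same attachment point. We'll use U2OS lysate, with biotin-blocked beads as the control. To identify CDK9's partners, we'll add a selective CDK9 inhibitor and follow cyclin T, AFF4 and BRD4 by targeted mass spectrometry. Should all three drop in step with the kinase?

Naturally biotinylated proteins are the obvious concern, but your blocked beads and targeted readout keep background from being mistaken for capture.

Your prediction assumes, however, that each partner touches the probe only through the kinase. Where a partner can bind the probe itself, it stays behind when the kinase leaves, and a real association can look absent.

I suspect BRD4 will drop less than the others, tempting you to conclude that it doesn't associate with CDK9. Immobilized VI16743 and various unrelated kinase inhibitors enrich BRD2, BRD3 and BRD4 jointly, probably via their bromodomains. Your new linker and support could alter that, so check.

Add BRD2 and BRD3 to the assay, since neither has BRD4's CDK9-binding tail. If the whole trio is enriched, regard them as putative direct binders, notwithstanding the recovered CDK9 or any lack of an evident acetyl-lysine mimic. Titrate a BET bromodomain inhibitor in separate tubes. It should release directly held BRD4 while leaving CDK9 on the beads.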